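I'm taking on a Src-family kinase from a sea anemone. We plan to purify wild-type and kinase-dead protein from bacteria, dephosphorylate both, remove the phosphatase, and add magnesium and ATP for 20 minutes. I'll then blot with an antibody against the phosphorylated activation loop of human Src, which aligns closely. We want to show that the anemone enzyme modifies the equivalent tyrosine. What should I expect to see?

If the enzyme is active and the antibody binds, I should get a band in wild type alone. Yet I'd be drawing a conclusion about one location from a mutation that silences them all. Whenever several marks appear and disappear together, their shared behaviour can't reveal which one is being detected.

During the ATP incubation, this kinase may phosphorylate several of its own tyrosines, and the human antibody might bind any of them. I could see exactly the hoped-for result with little phosphate on the loop.

I don't know that this antibody strays. My reason to check is that phospho-HIPK2 (Tyr361) antibody, applied to DYRK1A Tyr321 on the strength of similarity and precedent, still recognises bacterially produced Y321F. Other autophosphorylated tyrosines probably explain it. A close alignment and an empty kinase-dead lane thus support tyrosine autophosphorylation without assigning a site.

I'll change the loop tyrosine to phenylalanine and take that protein through the same expression and incubation. All three proteins get the Src antibody, a general phosphotyrosine antibody and a total-protein measurement. A specific antibody should lose the mutant band while the general one keeps it. If both keep it, I can't name the residue. If both lose it, the mutant may just be inactive. In either of those cases, I'll send wild type for tandem mass spectrometry.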